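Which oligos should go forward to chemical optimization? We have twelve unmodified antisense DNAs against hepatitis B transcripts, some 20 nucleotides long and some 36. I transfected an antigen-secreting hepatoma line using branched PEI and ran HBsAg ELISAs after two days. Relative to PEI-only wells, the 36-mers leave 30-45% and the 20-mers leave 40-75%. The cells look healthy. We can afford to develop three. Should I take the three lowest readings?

That ranking could spend your whole budget on oligos that merely have the right length. Complexes of branched PEI with 30-40 nucleotide DNA can cut secreted HBsAg by roughly half without any targeting. At 20 nucleotides the effect depends on dose, so your two groups may have different baselines. PEI-only wells reveal neither baseline, and nor would naked oligo or a plasmid transfection, because the activity belongs to the short-DNA complex.

1. Make non-targeting complexes at both lengths, matching the candidates in strandedness, backbone, dose and PEI-to-DNA mass ratio. This matters most. Expect even a scrambled 36-mer to suppress HBsAg.

2. Run candidates and controls through the same dilution series, with untreated wells on each plate. Dilution may not clear the background for the longer oligos.

3. Score each candidate as 1 − T/C, dividing its signal T by the signal C of its own control at that dose. Suppose a 36-mer leaves 36% of untreated and its control leaves 45%. It scores 20%. A 20-mer leaving 48% against a control at 80% scores 40%, which reverses their order. Keep T and C in your table, since the score assumes that the two effects multiply.

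4. Retest the leaders with a different reagent, verifying delivery with a fluorescent oligo. Favor a reagent whose non-targeting control stays close to untreated.

5. Measure target RNA and HBeAg. An oligo that degrades RNA should reduce its transcript below the matched control. A fall in HBsAg alone, seen only with PEI, implicates the complex. Healthy cells and steady HBeAg are compatible with that effect, and you should not normalize to HBeAg until you know it is stable in your model.

Advance the best three that pass these checks. The length pattern rests on limited evidence, mostly from one cell line, so trust your own controls. Measure fresh baselines once you change the backbone, because the effect is uncharacterized for modified DNA.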